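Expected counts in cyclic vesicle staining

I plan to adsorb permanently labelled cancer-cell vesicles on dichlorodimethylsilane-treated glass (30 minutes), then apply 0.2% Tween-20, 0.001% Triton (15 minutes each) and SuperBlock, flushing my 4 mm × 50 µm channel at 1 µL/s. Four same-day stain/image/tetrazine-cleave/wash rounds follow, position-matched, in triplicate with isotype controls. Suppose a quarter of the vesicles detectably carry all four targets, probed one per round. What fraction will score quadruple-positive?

A vesicle must stay in place for all four rounds, so could flushing remove enough to lower the count? Your channel's wall shear rate is roughly 600 per second, giving a stress of 0.6 Pa and a drag of about 0.05 pN on a 100 nm vesicle. That is tiny compared with multipoint adhesion to hydrophobic glass. Loosely held vesicles should mostly leave during the detergent steps, before counting begins. The permanent label also distinguishes an occasional departed vesicle from one that is present but unstained, so it need not be scored as negative. You should expect about 25% of tracked vesicles to score quadruple-positive.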